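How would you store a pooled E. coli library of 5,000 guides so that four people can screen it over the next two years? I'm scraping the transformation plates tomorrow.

I'd freeze it tomorrow as single-use glycerol aliquots at -80 °C, with plasmid DNA as a backup, so everyone starts from the same population.

1. Count your dilution plates before scraping. Aim for at least 500,000 independent colonies, or 100 per guide. If you're well short, transform more and pool in proportion to colony numbers.

2. Scrape into cold LB with antibiotic, using about 3 to 5 mL per standard plate. Combine everything and vortex until the clumps are gone. Skip further outgrowth, which favours faster growers.

3. Measure the OD600 of a dilution, then adjust to a final OD of about 5 in 15 to 20% glycerol. A 0.5 mL aliquot holds roughly a billion cells or more, which is ample even after freezing losses.

4. Make about 100 aliquots, mixing as you dispense. That gives each person 20 and leaves 20 as a reserve, ideally in a different freezer. Label the tubes today.

5. Prep plasmid from several pellets of the same suspension, pool it, and store aliquots in TE at -20 °C. You can electroporate this to rebuild the library or change strains, again at 100 colonies per guide or more.

6. Sequence the guide region to about 1 to 2 million reads. Ideally, you'll detect at least 99% of guides, with less than a tenfold spread between the 10th and 90th percentiles.

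7. Thaw one vial after a few days and plate dilutions for a viable count.

For each screen, thaw a whole vial into 50 to 100 mL of selective medium and recover to mid-log phase. Carry at least 5 million cells through every transfer, and save a starting pellet as that screen's reference. Nobody should refreeze vials or make stocks from leftover cultures.

If tomorrow's cells are only a cloning strain, freeze about ten vials and prioritise the DNA, then make the big batch after transforming your screening strain.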